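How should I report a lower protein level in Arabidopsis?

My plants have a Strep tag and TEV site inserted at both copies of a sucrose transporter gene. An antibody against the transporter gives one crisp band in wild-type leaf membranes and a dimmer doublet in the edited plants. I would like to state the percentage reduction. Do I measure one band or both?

Measure the whole region, but call it only reduced signal for now. A little tag can spread a band and lower its total signal without changing abundance, so wider boxes cannot settle this. Give unheated, SDS-free extracts of both genotypes parallel incubations with and without TEV. Once the tag is completely gone, blot them side by side using an antibody against the retained transporter. Report the loading-corrected edited/wild-type ratio from the protease-treated samples, where the apparent reduction may disappear. Evidence for this artifact is narrow, so let those lanes decide whether it affects your protein.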